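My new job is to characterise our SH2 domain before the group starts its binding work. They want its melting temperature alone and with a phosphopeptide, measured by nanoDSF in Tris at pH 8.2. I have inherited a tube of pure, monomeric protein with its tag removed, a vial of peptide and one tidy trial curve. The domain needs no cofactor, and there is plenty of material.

I should melt Chelex-treated samples alongside untreated ones, and treat the peptide as well as the protein. It is tempting to skip this for a domain that needs no cofactor, but exposed histidines and carboxylates can hold zinc picked up during purification. That could raise Tm while leaving the curve perfectly tidy. I cannot predict by how much.

I'll set half the stock aside and wash the resin with buffer until its pH stops drifting. Protein, peptide and buffer each get their own hour of gentle mixing at about 50 mg/mL. Then I'll move them off the resin into metal-free tubes and check pH and concentrations again.

That gives four conditions, treated or untreated and with or without peptide, each in triplicate at one concentration and ramp rate. Untreated minus treated tells me the treatment effect. If it clearly exceeds scatter, I'll check that 1 mM EDTA agrees, that more Chelex does nothing further, and that one equivalent of zinc brings Tm back up.

My reported baseline and peptide shift will both come from the treated pair, labelled accordingly.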